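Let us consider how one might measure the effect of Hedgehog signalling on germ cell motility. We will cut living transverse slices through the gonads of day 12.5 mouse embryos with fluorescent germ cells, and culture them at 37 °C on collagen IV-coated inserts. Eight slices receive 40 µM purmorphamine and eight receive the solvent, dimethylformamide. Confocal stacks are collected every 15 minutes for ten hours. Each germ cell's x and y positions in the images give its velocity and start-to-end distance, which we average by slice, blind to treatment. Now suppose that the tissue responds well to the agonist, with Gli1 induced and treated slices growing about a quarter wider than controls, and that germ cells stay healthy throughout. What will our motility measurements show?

The first thing to estimate is how much your germ cells can move by themselves. At days 9.5 to 10.5 they crawl at roughly 10 to 15 µm/h, but by day 12.5 they have settled in the gonad, clustered and largely stopped migrating. Their own net movement over ten hours is probably a cell diameter or so, roughly 10 to 20 µm. Hedgehog activation is unlikely to restart migration.

Now set that beside the movement of the tissue. Your coordinates belong to the image, so a cell carried by an expanding slice scores just like one that crawls. If treated slices widen by an extra quarter fairly evenly, a cell 100 to 300 µm from the stationary centre travels roughly an extra 25 to 75 µm, or 2.5 to 7.5 µm/h. For that to be negligible, the gonads would have to stay nearly fixed while the rest of the slice spread. More likely, passive transport will match or exceed the cells' own movement. Blinding and averaging won't remove it, because the treatment itself causes it.

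Tracking error also contributes. An uncertainty of roughly 0.5 to 1 µm per 15-minute frame gives an apparent 2 to 4 µm/h even in stationary cells. That affects both groups and will blunt the velocity difference, but it barely touches start-to-end distance, where steady drift accumulates.

I therefore expect treated slices to show clearly longer start-to-end distances and somewhat higher velocities, mainly because growing tissue carries the germ cells along. It will look like stimulated motility, but neighbouring cells should trace smooth, parallel or outward paths while keeping their arrangement. Track somatic nuclei or embedded beads and subtract the local tissue movement, since correcting whole-image drift won't remove expansion. I expect little difference to remain afterwards. To study active migration, use day 9.5 to 10.5 slices with the same correction.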